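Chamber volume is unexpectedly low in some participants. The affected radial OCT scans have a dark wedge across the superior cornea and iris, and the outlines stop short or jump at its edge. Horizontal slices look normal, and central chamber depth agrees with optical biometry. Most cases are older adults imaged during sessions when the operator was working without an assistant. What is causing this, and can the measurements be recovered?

The upper eyelid or lashes are almost certainly shadowing the scan. Lids droop with age, and a lone operator cannot easily hold them while aligning the instrument. The software loses the boundaries in the shadow and underestimates the volume, while horizontal slices and central depth are spared.

You can probably recover the mild cases, but tissue that returned no signal cannot be restored. Review the raw radial slices with the outlines switched off and sort them as follows:

- If the posterior cornea and anterior iris are faintly visible, correct the outlines and scleral spurs manually, then recalculate.

- If only a few meridians are unreadable, exclude them and interpolate from their neighbours, provided the software allows it. Flag these volumes as estimates.

- If a broad superior sector is missing, rescan. Failing that, treat total volume as missing and use central depth and horizontal angle measurements, or calculate volume over the same unobstructed sectors in everyone.

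To decide how much interpolation is acceptable, remove equivalent wedges from 10 to 20 clean scans and compare the resulting volumes with the originals. Set your cutoff where the error exceeds your normal repeatability. Apply it to all scans, including those with plausible volumes, since smaller shadows may have gone unnoticed.

For rescans, have an assistant lift the upper lid with a cotton swab and hold it against the orbital rim, avoiding pressure on the globe, which distorts the angle. An operator working alone can tape the lid towards the brow or ask the participant to hold it. Allow a blink just before capture and check the vertical slice before the person leaves. Scanning one affected participant with and without retraction will confirm the cause in minutes.

Avoid simply dropping the affected participants. They are mostly older and tend to have smaller chambers, so excluding them would bias your mean upwards, while keeping their uncorrected values would exaggerate the decline with age.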